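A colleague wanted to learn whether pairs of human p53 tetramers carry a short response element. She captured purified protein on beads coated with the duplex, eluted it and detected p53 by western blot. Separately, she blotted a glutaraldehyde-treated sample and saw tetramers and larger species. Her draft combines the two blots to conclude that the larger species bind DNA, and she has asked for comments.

Neither blot locates DNA in a particular assembly, and p53 can form that ladder unaided. Her crosslinking experiment needs a labelled probe. Glutaraldehyde is an inefficient reagent for duplex DNA, but a short duplex nevertheless accompanies lightly fixed p53 through SDS electrophoresis.

She should bind an infrared-labelled 20 bp site in solution, fix at 0.025% for 20 minutes, omit boiling and run the gel at 4°C. Scanning before protein staining will show whether the double tetramer carries dye. A binding-defective mutant should remain dark. Overlap would support her claim without establishing duplex numbers.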